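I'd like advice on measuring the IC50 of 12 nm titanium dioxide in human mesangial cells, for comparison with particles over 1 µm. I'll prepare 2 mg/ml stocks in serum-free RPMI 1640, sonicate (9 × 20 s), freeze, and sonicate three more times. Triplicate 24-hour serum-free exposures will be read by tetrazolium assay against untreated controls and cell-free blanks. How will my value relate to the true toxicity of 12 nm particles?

Picture one 12 nm particle as the sonicator stops. We have put it in roughly 0.15 M salt, which screens its charge beyond about a nanometre, with no protein to keep neighbours away. At 2 mg/ml there are roughly 5 × 10^14 particles per ml, so it collides within milliseconds and often sticks. Freezing crowds it into concentrated brine between ice crystals. Further sonication breaks some clusters, but they reform while we dilute and pipette.

By the time it reaches a well, it probably belongs to an agglomerate hundreds of nanometres to several micrometres across. That is large enough to overlap our comparison particles. Alone it would mostly diffuse, but in a micrometre cluster it settles through the medium within hours.

The mesangial cell, already deprived of serum, therefore spends the day under an accumulating deposit, taking up clumps. These retain much of their nanoscale surface and may still be more toxic than solid coarse particles, but both uptake and delivered dose have changed. Our blanks also miss light scattering by particles retained on cells, which we can limit by reading centrifuged formazan solution.

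We will get an IC50, if viability falls that far, for agglomerates of 12 nm particles in serum-free medium. It cannot be converted to a value for dispersed particles, since settling raises the dose while clumping may lower potency. To compare sizes, we should disperse fresh in water, stabilise with albumin before adding medium, treat both materials alike, measure size at 0 and 24 hours, and estimate deposited dose.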